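When does a correct measurement give the wrong amount? The blood protein ANGPTL3 inhibits a lipase when three chains join, yet serum seems to carry mostly inactive single chains. Ordinary antibody assays count both forms and overstate the active supply. An assay requiring two copies of the same site excludes the singles.

Similarly, microbes that degrade benzene using nitrate release nitrite. In heavily diluted communities, nitrite can appear before any benzene disappears, probably because other members consume vitamins first. Converting it into benzene loss then exaggerates early degradation. Both measurements credit one contributor with a shared total.

Consider a worked case.

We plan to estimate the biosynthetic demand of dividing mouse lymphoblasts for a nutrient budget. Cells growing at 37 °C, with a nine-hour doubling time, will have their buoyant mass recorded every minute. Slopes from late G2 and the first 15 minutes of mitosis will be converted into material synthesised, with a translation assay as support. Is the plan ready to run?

It needs another arm, because it assigns an unselective signal to one process. Anything else entering that signal will enlarge the estimate. Here, new macromolecules correspond to the active protein or the degraded benzene. The extra contributor is swelling at mitotic entry, which may bring in ions. These cells gain about 2% in 15 minutes, so another 0.3% would inflate the calculated demand by about 15%.

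The balance cannot be made selective as the antibody assay can, so the extra process must be suppressed. Swelling can steepen the slope even while translation rises. Weigh cells with vehicle or the sodium–proton exchange inhibitor EIPA, starting at 10 µM, one to four hours before mitosis and throughout. Verify that swelling is suppressed and G2 growth preserved. Compare translation in both arms with ten-minute O-propargyl-puromycin pulses, and use the inhibited slope in the budget only if translation is unchanged.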